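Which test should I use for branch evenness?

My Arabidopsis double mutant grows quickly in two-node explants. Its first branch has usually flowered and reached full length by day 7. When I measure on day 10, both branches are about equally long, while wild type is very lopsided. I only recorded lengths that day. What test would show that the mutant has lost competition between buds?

Best answer: Your first branch finishes growing three days before you measure. That gives a suppressed bud time to catch up, and no test on final lengths can exclude this. Hypothetically, lengths of 30 and 2 mm give a longer-to-total ratio of 0.94, which sinks to 0.55 once the smaller reaches 25 mm.

Rerun with daily measurements and graph both buds against time for each explant. Count how often they elongate together and how often the second starts only as the first slows. Only the former supports weakened competition.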